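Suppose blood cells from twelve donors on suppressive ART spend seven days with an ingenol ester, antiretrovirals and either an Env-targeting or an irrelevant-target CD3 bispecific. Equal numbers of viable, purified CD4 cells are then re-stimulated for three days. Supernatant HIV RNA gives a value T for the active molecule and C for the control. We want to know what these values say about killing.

Consider an illustrative model. After vehicle pretreatment, re-stimulation yields V = R + U, where R comes from cells the agonist could have activated and U from cells that only wake at re-stimulation.

Ingenol esters activate PKC, which may deplete or desensitize the first group. If a fraction s of its output remains, agonist alone gives A = sR + U. An inert control gives C = A. Killing a fraction k of that group gives T = (1 − k)sR + U. Therefore:

1 − T/C = k × sR/(sR + U).

As s approaches zero, the measured reduction vanishes even with perfect killing. T and C cannot separate small s from small k. However, A/V depends on s and not on k.

So run all four arms in replicate for every donor. Flag drops in A/V beyond replicate variation, using a rule fixed before examining T. Confirm that C/A is near one and C is well above the quantification limit. Calculate 100 × (1 − T/C) from medians and compare replicates by rank test. Report everyone, together and grouped, treating flagged nulls as inconclusive. The mechanism is unproven, so flags never justify exclusion.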